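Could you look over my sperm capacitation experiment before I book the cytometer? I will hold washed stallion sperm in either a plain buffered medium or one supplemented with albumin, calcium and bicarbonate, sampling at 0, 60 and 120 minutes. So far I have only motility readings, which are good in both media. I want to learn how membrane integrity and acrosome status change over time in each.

Plan on fixing the cells before they reach the instrument. In your supplemented medium, swimming sperm will agglutinate while dead ones stay loose. With live staining, the gate would mostly reject healthy cells, so that medium could look 20–30 points less viable than it is, with too many reacted acrosomes.

Treat both media identically at every time point, incubating in the dark at room temperature.

1. Set aside an aliquot and score total motility.
2. Label one million sperm in 1 mL of Dulbecco's PBS with 1 µL of fixable red viability dye for 30 minutes.
3. Fix in 2% paraformaldehyde. This must precede dispersal, which damages living membranes.
4. Wash, treat with 1% Triton X-100 for 10 minutes, wash again and resuspend in Accumax.
5. Stain with FITC-PSA for 10 minutes, add more Accumax and acquire. Dye-dim cells were intact, and PSA-dim cells are reacted.

Finally, subtract percent motile from percent intact. If the result is much below minus four, inspect the suspension for surviving clumps before interpreting your time course.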